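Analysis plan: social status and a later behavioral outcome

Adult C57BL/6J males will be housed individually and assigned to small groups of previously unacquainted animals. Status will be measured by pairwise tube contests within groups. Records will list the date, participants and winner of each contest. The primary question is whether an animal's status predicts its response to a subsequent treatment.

An order read from the first few days could label noise as status, since random outcomes also yield rankings. Such males have unstable ranks across a week of tube-only testing and steadier ranks after home-cage resident-intruder encounters. Because support is limited and findings differ between laboratories, stability will be verified in this cohort.

Tournaments will run daily for at least seven days, each comprising two round robins with the animals' order reversed in the second. Ranks will be derived from Elo ratings.

To evaluate the protocol, we will score rank agreement between round robins and the consistency of each pair's winner. Both scores, taken across all groups, will be compared with simulated contests in which either mouse has an even chance.

Eligibility will be decided group by group, before treatment. Groups whose ranks remain unchanged for at least four round robins will proceed. For the remainder, ranks will be withheld and every pair will meet once in each member's home cage, for 30 minutes to 1 hour under dim red light, with weight monitored. These groups will be retested and treated only if they pass.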